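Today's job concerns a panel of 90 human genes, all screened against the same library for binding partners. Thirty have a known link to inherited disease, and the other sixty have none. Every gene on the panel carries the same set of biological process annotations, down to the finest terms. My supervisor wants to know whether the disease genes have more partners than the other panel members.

Before choosing a test, I should ask whether the groups do different jobs. Comparisons of this kind go wrong when disease genes are concentrated in processes that are unusually well or poorly connected, or carry more functions than their controls. The partner count then partly reflects that mixture, and I would need controls with the same functional composition.

Here every gene has an identical annotation profile. Any thirty panel members will give exactly the same count for every term, so swapping genes to improve the match could change nothing. The ordinary comparison is the right one.

I will calculate the difference in median degree between the thirty and the sixty, shuffle the disease labels within the panel 10,000 times, and recalculate it each time. The fraction of shuffles giving a difference at least as large in either direction estimates my two-sided p value. I will show both distributions and report the size of the difference. My conclusion will describe an association within this panel, with no claim that having more partners causes disease.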